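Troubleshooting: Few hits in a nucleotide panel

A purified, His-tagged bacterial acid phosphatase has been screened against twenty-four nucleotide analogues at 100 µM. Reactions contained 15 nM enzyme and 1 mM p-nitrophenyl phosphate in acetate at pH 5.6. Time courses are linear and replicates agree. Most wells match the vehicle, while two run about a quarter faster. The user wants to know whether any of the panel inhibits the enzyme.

A ligand's effect on these enzymes can change in size, and even direction, with pH. A negative result at the acidic optimum therefore cannot rule out inhibition. Reversal is sparsely documented and unexplained, so check your own panel directly.

1. Repeat all twenty-four in 50 mM acetate, pH 5.6, and 50 mM Tris, pH 8, each containing 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. This is the most important change.
2. If pH 8 is slow, use more time or enzyme and verify linearity.
3. Stop 60 µL in 100 µL of 3 M NaOH and read at 405 nm. Subtract enzyme-free blanks and divide by the vehicle rate at the matching pH.
4. Retain compounds that repeatedly inhibit beyond control scatter at either value, without averaging. Try weak candidates at 1 mM if soluble.
5. Confirm hits by varying substrate and inhibitor, and repeat in another buffer. Measure Km at each pH, since it affects percentage inhibition.

For the two stimulators, run dose series across pH. Also test tag-free protein and use size-exclusion chromatography, because a tag can alter assembly and ligand response.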